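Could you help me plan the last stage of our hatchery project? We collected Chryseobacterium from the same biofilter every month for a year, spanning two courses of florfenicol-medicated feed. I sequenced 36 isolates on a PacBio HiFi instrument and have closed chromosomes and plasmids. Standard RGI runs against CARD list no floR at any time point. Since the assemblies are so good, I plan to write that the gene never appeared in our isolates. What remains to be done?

Chryseobacterium is thinly represented in CARD, so its floR may differ from the reference. A few substitutions can drop a complete, 99%-identical protein below RGI's bitscore cutoff into the Loose category, which standard runs hide. HiFi accuracy cannot help, because those substitutions are real.

1. Repeat all 36 runs with `rgi main --include_loose`.
2. Across every category, keep protein homolog hits with at least 80% identity and 80–120% of reference length, aligned over most of the reference. These starting values are unvalidated, so sort by identity and look for a gap. Inspect intermediate matches and scores just under `Pass_Bitscore`.
3. Screen every assembly with ResFinder, retaining imperfect matches. Count intact genes that both tools support, and settle conflicts by direct alignment.
4. Compare the calls with florfenicol MICs if you have them, then rebuild your timeline.

If a single variant spread through the biofilter, your first screen could have missed every carrier. If both searches remain empty, write "floR was not detected" and give your versions and thresholds.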